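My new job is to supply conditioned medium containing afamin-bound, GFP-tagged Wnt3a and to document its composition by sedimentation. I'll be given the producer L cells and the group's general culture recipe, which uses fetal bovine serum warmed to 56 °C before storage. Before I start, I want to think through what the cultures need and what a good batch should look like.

The serum is what I need to change. Preheating it reduces the 7 S afamin complex, so following the recipe would give me mostly high-molecular-weight assemblies, however bright the medium looks. I'll culture with unheated serum, or else titrate in purified afamin during culture. With unheated serum, I should expect around a third of the fluorescence in the complex and still around half in assemblies. Those retain signaling activity, so I won't log them as spoiled protein. I'll judge each batch by its 7 S area divided by the total.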